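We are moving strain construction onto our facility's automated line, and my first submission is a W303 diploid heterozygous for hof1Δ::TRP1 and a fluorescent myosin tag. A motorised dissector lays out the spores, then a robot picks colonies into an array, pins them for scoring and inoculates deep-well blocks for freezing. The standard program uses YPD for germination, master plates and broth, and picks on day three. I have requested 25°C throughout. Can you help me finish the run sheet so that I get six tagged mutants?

Replace YPD with synthetic complete glucose medium at every growth stage, beginning with the plate that receives the spores. For hof1Δ in W303, a safe temperature depends on what the cells are growing on. At 25°C the spores die on YPD, but most form colonies on synthetic medium. The standard program would probably hand you an array of their HOF1 sisters.

Put these instructions on the sheet.

1. Each litre of plates needs 20 g agar, 20 g glucose, 6.7 g yeast nitrogen base with ammonium sulfate, and complete supplements covering adenine, histidine, leucine, tryptophan and uracil. Apply no selection yet, because the sisters are your controls.
2. Digest the asci normally and place the spores straight onto this agar. Hold them at 25°C or slightly lower, as they will fail at 30°C.
3. Postpone picking until about days four to seven, guided by colony growth. Lower the robot's size threshold so that it includes the smaller mutant colonies.
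4. Use synthetic master plates, scoring plates and broth, all at the same temperature. Ask the operator about any default YPD transfer, because established mutants also do badly in rich medium. Later crosses need the same care.
5. Score TRP1 and the tag, then calculate deletion colonies divided by HOF1 colonies. Expect a value near one. If it falls well short, distribute tetrads from one sporulation across both media at 25°C and a cooler setting, and continue with whichever gives the best ratio.
6. Bank six independent tagged mutants without delay. Favour typical small colonies, since unusually strong growers may have adapted or acquired suppressors.

Save this as a program for this strain. The mechanism is unknown and the effect is not established for other mutants, so submissions that already recover well on YPD can keep the standard settings.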